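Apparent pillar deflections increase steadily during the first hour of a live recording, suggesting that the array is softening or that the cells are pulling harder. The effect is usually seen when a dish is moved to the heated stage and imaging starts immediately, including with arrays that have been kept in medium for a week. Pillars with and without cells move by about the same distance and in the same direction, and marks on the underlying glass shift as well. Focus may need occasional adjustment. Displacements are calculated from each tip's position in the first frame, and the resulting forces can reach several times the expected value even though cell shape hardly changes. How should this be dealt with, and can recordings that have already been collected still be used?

This is almost certainly thermal drift as the dish and stage warm up, and most of the recordings should be recoverable. Neither softening nor cell traction would move marks on the glass. Because positions are compared with the first frame, movement of the whole dish is being counted as force.

Existing recordings can be corrected as follows:

- Track the glass marks or, ideally, at least ten cell-free pillars spread across the field. Subtract their median displacement from every tip in each frame. Do this on the x and y coordinates before calculating force magnitudes.
- Check the correction on cell-free pillars that were not used as references. They should show only random scatter, which gives the noise floor. If the residuals vary systematically across the field, fit rotation as well, and scale if needed.
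- Revisit the zero position. Pillars under attached cells were probably already bent in the first frame, so that reference gives only changes in force. For absolute traction, estimate resting positions from a lattice fitted to unloaded pillars.
- Exclude blurred frames and check for jumps at each refocus, since focusing below the tips underestimates deflection.

Recordings without usable references can sometimes be rescued by subtracting the mean displacement under a fully visible, isolated cell, because its forces should sum to nearly zero. Otherwise, use only the period after the drift settles, with a new reference.

For future runs, preheat the stage, enclosure and objective for at least an hour, use warm medium, and clamp the dish securely. Allow 30 to 60 minutes after mounting, and start once a glass mark holds steady for several minutes. An objective heater helps with immersion lenses, which draw heat from the dish. Hardware autofocus will hold focus but will not remove sideways drift.

If the first hour matters biologically, image straight away with bare pillars in every field and apply the same correction. A cell-free dish handled identically should then give essentially zero force.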